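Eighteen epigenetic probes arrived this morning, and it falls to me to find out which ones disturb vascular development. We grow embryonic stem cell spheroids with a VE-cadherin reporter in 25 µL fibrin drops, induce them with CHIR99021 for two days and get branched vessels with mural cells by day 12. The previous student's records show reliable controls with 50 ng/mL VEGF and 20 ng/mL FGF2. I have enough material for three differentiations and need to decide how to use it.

Copying the old recipe would show me only what the probes do when outward sprouting is being encouraged. Without the two factors, these cultures can still reach a similar network, starting from inside the spheroids. A probe could destroy vessels under one condition and look mild under the other. Halving VEGF won't reliably cover both, since final area may have no useful dose response.

So each differentiation gets all eighteen probes in both the old recipe and factor-free medium, sharing plates, with treatment on days 2–12 and feeding every three days. Each medium gets separate vehicle wells, which set its baseline and cutoff. Crossing either cutoff makes a hit. I'll measure area and branching, flag sheets, rounded cells or missing endothelium, and test the probe-by-medium interaction across the runs.

The evidence behind this is narrow, so I'll try a few drops first. I want to see extra day 6 sprouting with supplements, day 12 networks in both media, and whether 20 µM DAPT eliminates vessels only in the supplemented drops.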